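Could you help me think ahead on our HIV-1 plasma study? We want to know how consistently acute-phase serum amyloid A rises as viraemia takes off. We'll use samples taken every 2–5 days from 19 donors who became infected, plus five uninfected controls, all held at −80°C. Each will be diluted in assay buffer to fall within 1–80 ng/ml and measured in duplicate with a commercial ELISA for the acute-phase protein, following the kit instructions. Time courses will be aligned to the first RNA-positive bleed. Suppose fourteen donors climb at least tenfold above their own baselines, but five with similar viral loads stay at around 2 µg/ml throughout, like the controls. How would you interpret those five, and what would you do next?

I would read those five as donors who mounted no appreciable systemic A-SAA response during the sampled period. The rise would then be common but not universal, occurring in 14 of 19 donors, or 74%, with a rough 95% interval of 50–90%.

A level of 2 µg/ml is an ordinary healthy baseline and matches your controls, while the fourteen responders show that the assay detects rises in these stored samples. Similar viral loads suggest that viraemia alone does not determine the response.

Could the antibodies be picking up constitutive SAA and hiding a rise? That protein circulates fairly steadily at tens of µg/ml, so substantial cross-reaction would put every baseline well above what you see. Even if it supplied half of your 2 µg/ml, a tenfold rise in the remainder would read about 11 µg/ml. It cannot plausibly explain five flat traces.

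Next, I would ask where their response differs by measuring CRP and the upstream cytokines, particularly IL-6, in the same bleeds from all the donors. Flat CRP and IL-6 would suggest a weaker inflammatory stimulus, whereas rises in both would point to something specific to SAA production or clearance. Adding IP-10 would show whether their interferon response is nevertheless intact. Keep all five in the analysis, plot each donor individually and report the days covered, since sampling every 2–5 days describes sustained rises better than very brief ones.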